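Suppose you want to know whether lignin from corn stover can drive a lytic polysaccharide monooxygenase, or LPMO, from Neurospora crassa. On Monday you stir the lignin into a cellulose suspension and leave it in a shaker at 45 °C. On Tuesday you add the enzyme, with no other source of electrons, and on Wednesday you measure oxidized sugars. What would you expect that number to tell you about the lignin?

It will tell you how the mixture performs after a warm day of waiting, and that could sell the lignin short. Consider wheat-straw lignin as the sole donor for the fungal enzyme MtLPMO9. When it spends 24 hours at 50 °C with phosphoric acid swollen cellulose before the enzyme arrives, less oxidized sugar forms. Notice that this happens without anything being poured off or washed away.

Labs differ in what they find, and we have changed both lignin and enzyme, so here it is a risk to check. Set up three tubes on your Monday schedule. On Tuesday, set up three more in which unsoaked lignin and enzyme go into the cellulose together. Give each set its own blanks without enzyme, and stop everything at the same interval after enzyme addition. If Monday's tubes fall short by more than the scatter among replicates, the wait is costing you product.

Keep the Monday start if it does as well or better. Otherwise, judge your lignin from the tubes that received it together with the enzyme.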